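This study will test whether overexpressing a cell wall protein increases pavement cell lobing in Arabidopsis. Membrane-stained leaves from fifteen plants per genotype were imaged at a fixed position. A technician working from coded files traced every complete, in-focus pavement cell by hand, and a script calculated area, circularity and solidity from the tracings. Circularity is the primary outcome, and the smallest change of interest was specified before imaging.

Increased lobing can be concealed when automated segmentation omits large, convoluted cells. In this design, all eligible cells were traced and the script only performs calculations, so that selection cannot occur and no additional sample is required.

We will average circularity (4π × area / perimeter²) within plants and compare genotypes by Welch's t-test, reporting the difference and its 95% confidence interval. Area and solidity will be secondary outcomes. Lower circularity will support increased lobing, and an interval excluding changes of the prespecified size will support no meaningful difference.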